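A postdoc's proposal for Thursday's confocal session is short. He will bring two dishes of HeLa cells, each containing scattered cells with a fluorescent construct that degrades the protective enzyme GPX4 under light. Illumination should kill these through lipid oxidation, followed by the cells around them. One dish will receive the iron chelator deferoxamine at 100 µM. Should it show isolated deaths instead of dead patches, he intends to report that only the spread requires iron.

That report would go beyond the evidence. Isolated deaths are what 100 µM deferoxamine leaves in this HeLa model, because it protects only the surrounding cells. Another chelator, 2,2′-bipyridyl, blocks the initiating deaths as well at 100 µM.

Since outcomes vary among laboratories, he should test this himself. Replace the dishes with one plate holding vehicle and each chelator at 100 µM, lit and unlit, with matched solvent. Map expressing cells before light erases their tag, then count their deaths separately from their neighbors'. Hold the report until that comparison is done.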